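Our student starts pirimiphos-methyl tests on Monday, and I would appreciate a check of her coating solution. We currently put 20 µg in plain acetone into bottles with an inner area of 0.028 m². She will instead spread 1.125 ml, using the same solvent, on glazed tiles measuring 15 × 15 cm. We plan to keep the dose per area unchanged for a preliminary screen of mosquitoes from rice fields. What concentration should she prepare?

She should prepare about 0.0143 mg/ml. Moving to tiles calls for extensive recalibration when an insecticide needs the adjuvant MERO, as clothianidin does, because potency can fall sharply. Your pirimiphos-methyl uses plain acetone, so equal doses per area should perform similarly.

Dividing 0.020 mg by 0.028 m² gives 0.714 mg/m². Multiply by the tile's 0.0225 m² and divide by 1.125 ml to reach the coating concentration. Go ahead on Monday with the usual solvent and susceptible controls, keeping standard bottles alongside for any formal resistance claim.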